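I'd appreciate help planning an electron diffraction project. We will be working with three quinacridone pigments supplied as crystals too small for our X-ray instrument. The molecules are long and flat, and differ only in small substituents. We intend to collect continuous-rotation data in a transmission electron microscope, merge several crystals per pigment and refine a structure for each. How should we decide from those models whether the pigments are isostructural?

Use XPac together with Mercury's Crystal Packing Similarity tool, and spend most of your effort viewing what they match. XPac can announce 3-D similarity when only alternate molecules correspond. With very anisotropic molecules, Mercury can match all of its default 15 inside one double layer and miss a change in stacking. Both effects come from the geometry being compared, so you need to watch for them with electron diffraction coordinates too.

The combination is workable for single-component chalcone crystals bearing small substituents. Its reliability for quinacridones is an open question, as is whether 20 or 30 molecules are always enough, so I have included a control.

1. Give XPac the corresponding core atoms, leaving its settings at their defaults. Display each 3-D match and verify that every molecule belongs to it.
2. Have Mercury overlay 20 molecules with molecular differences allowed. Set the distance tolerance to 20% and the angle tolerance to 20°.
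3. View the layers edge-on. If the cluster stays within a double layer, repeat with 30. Clusters of large molecules may need more than a desktop machine.
4. Inspect narrow passes and narrow failures, since either program's cutoffs can cause them. Transform the cells to a common setting and follow up any axis that doubles.
5. Keeping tolerances fixed, compare 15, 20 and 30 molecules for your pigments and for a pair known to be isostructural. The control should stay complete. If yours doesn't, the number alone won't tell you why, so examine the unmatched molecules. Clear differences rule out isostructurality, whereas near misses call for slightly looser tolerances and another look.
6. Describe only a common layer or subset wherever stacking or intervening molecules plainly differ. Where XPac's 3-D match skips nothing and a complete overlay visibly coincides beyond a double layer, report isostructurality, listing the atoms, tolerances, number matched and root-mean-square deviation.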